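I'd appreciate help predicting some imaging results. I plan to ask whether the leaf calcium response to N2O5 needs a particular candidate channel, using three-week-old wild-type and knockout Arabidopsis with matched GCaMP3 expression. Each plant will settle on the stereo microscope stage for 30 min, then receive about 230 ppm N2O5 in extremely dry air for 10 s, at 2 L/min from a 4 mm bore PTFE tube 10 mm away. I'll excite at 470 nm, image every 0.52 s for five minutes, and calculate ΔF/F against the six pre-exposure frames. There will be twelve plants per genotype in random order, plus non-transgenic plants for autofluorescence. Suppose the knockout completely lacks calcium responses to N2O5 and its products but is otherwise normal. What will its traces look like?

An otherwise normal knockout can still respond to touch, cooling and water loss, so the carrier gas needs consideration. A flow of 2 L/min through a 4 mm bore gives about 2.7 m/s, with little slowing over 10 mm. The dynamic pressure is roughly 4 Pa and the total force about 0.1 mN, equivalent to the weight of 10 mg. This is a light breeze that may deflect a leaf, but it is much gentler than the pressing or wounding that produces large, spreading GCaMP3 signals. A small local transient is possible, though unlikely to dominate the trace.

Drying is also limited by the short exposure. Even a generous transpiration rate of roughly 5 to 10 mmol per square metre per second removes only 1 to 2 g per square metre in 10 s, around 1% of leaf water or less. Evaporative cooling might reach a few degrees, which is mild compared with a usual cold shock. Neither is likely to imitate a strong, sustained chemical response.

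Fluorescence can also change without calcium. Leaf movement can disturb a single-wavelength signal during the puff, and N2O5 hydrolyses to nitric acid, which could dim GCaMP3 if enough reached the cytosol to overcome its buffering. These effects would appear as an abrupt wobble or a local dip, rather than a developing, spreading rise.

The knockout traces should therefore stay essentially flat, with ΔF/F near zero over the five minutes, apart from noise, slight bleaching and perhaps a small deflection around exposure. They should lack whatever sustained or propagating rise N2O5 produces in the wild type. A few plants given the same puff of dry air alone would identify any small residual blip, but the carrier is unlikely to obscure the difference between genotypes.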